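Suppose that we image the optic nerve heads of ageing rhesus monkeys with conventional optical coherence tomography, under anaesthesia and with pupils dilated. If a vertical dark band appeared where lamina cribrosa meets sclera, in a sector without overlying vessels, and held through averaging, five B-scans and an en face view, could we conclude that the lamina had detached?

Shadowing is the familiar concern, but no vessel crosses this sector.

The harder problem is that all the observations measure one quantity, and whatever fools that measurement fools them collectively. Clearing, death staining and colony counts likewise all miss a yeast that answers a toxin only by changing shape, because each scores inhibition or death.

Here the quantity is light returned in one polarization. In human eyes, scleral birefringence can reduce it enough to imitate disinsertion. Monkey sclera is also collagenous, so we should suspect the same false positive.

We could report only a suspected defect, with birefringence artifact not excluded. To settle it, acquire a dense polarization-diversity volume, locate the band in the polarization-dependent reconstruction, and compare the same slice with the two channel intensities summed. An artifact should fill in, whereas a structural gap should persist.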